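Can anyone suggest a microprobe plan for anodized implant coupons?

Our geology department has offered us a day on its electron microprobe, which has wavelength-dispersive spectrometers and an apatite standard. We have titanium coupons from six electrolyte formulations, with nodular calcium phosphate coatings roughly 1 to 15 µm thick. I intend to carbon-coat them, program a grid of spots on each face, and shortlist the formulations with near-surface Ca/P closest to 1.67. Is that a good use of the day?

Bring polished cross-sections and run traverses across the coatings. A microprobe resolves X-ray peaks better than EDS, but its corrections still assume a flat, locally uniform specimen. Your nodules are not flat, and the beam will penetrate into the inner oxide of your thinnest films. With EDS, face-on Ca/P can come out higher by up to about half a unit, depending on the coating. Neither better spectrometers nor extra spots fix the geometry.

After taking diffraction patterns and a few face readings, mount perpendicular slices in conductive resin, polish them, and inspect the edges. At 12 kV, make at least three traverses per formulation, keeping the current low to limit beam damage. Step about 0.3 µm on thick coatings and 0.1 µm on thin ones.

Use only solid outer-layer points within 2 µm of the surface, or within 0.5 µm on your thinnest films, where some blending will remain. Compute each traverse's ratio from its mean calcium and phosphorus atomic percentages.

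Accuracy has not been established, so verify the shortlist by diffraction. Keep the face readings in your report, because wet preparation can remove soluble calcium.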